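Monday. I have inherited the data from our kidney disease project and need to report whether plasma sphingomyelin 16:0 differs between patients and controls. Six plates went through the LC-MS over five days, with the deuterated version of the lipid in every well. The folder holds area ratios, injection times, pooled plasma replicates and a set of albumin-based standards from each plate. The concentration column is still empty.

I cannot assume that the ratio held for five days, because calibration slopes can wander even with an exact labelled analogue. A single or merged curve would pass that movement into the patients' values. I will fit each series separately as R = a + bC (area ratio R, concentration C, weighted 1/C), then calculate C = (R − a)/b from the acceptable curve nearest each injection. I don't know whether this run drifted, so I will plot slopes and pooled replicates against time. The corrected replicates should lie flat, without steps.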